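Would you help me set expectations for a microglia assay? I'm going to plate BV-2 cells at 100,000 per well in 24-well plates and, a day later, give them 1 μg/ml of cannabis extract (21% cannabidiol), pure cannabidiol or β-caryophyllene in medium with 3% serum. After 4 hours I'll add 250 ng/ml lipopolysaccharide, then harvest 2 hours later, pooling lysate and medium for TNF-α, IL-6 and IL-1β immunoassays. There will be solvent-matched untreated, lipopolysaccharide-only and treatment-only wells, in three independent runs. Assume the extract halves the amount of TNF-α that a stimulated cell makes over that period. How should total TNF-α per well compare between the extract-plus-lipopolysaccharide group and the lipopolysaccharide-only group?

Cytokine immunoassays were designed for soluble protein in fluids such as culture medium, and comparing amounts per well quietly assumes similar numbers of functioning cells. Your samples add a plant extract and a cell lysate, so both assumptions deserve a look.

Cell loss could mimic suppression, particularly as 3% serum leaves more lipophilic compound free than full serum does. However, 1 μg/ml of extract supplies only about 0.7 μM cannabidiol, and the pure cannabidiol is about 3 μM. The extract dose is well below the usual toxic range for cannabidiol, and exposure lasts just six hours, including only two with lipopolysaccharide. Turning a reduction to 50% into one to 25% would require losing about half the producing cells early on. That is unlikely, even allowing for the other constituents, and the interval is also too short for growth differences to matter much.

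The lysate brings detergent and cell-associated TNF-α precursor, which may be detected differently from the soluble form. With an assay-compatible lysis buffer and matched standards, this should affect both groups similarly. Distorting the ratio would take a substantial change in processing, which you have no particular reason to expect. Pooling actually helps, because protein retained in the cells is counted along with what they release. TNF-α is also induced quickly enough in BV-2 cells to give a clear signal at two hours.

You should expect the extract-plus-lipopolysaccharide wells to contain about half the total TNF-α of the lipopolysaccharide-only wells. Any TNF-α present before stimulation will push the raw ratio slightly above one half. For illustration, a baseline of 10 units plus 100 newly made would become 10 plus 50, or about 55%. Your untreated and treatment-only wells will show how much that baseline matters.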